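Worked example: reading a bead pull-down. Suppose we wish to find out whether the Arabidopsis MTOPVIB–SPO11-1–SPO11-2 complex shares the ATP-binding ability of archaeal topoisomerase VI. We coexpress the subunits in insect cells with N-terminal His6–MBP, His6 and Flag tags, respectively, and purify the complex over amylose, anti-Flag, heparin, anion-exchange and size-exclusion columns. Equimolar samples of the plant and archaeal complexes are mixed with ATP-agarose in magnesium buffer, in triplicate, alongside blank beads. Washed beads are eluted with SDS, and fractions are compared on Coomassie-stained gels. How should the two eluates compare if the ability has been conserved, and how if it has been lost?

I picture the complex arriving at the beads after five columns. It could have lost subunits or aggregated along the way, but selection through two different tags followed by size exclusion favours intact, soluble assemblies. In magnesium buffer it then meets a high local concentration of tethered ATP.

Could its tags keep it from binding? The MBP sits at MTOPVIB's N-terminus, near the putative ATP-binding fold, so I can imagine it hindering N-terminal dimerisation. To abolish capture, though, it would have to cover the pocket or distort the fold in most molecules. MBP normally folds as a separate tethered domain, and initial nucleotide binding doesn't require dimerisation, so I consider that unlikely.

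During washing, a bound complex may let go, but it can rebind nearby ATP. A much weaker binder could escape, which limits sensitivity, but one with archaeal-like affinity should stay.

If the ability is conserved, I expect both ATP-agarose eluates to contain their complex, with all three plant subunits appearing together, well above the blank beads. If it has been lost, the archaeal eluate should still show clear bands, while the plant eluate resembles its blank and the plant proteins remain in the unbound fraction and early washes. I would read that as no detectable ATP binding under these conditions.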